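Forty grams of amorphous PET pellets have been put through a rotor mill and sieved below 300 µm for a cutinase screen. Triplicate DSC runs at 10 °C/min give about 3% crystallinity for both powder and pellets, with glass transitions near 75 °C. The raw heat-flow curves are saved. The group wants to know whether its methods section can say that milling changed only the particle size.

Declaring the materials equivalent would wrongly treat all noncrystalline PET as alike. Milling can turn the mobile amorphous fraction (MAF) into a rigid amorphous fraction (RAF), which enzymes attack less readily, while crystallinity stays put.

Consider what produces each signal on the first heating, before melting erases the sample's history.

Melting counts both original crystals and those formed during the scan. Subtracting cold crystallization therefore gives Xc = (ΔHm − |ΔHcc|)/(140 J/g), which says nothing about how the remainder is divided.

At the glass transition, only mobile chains gain freedom, so the step's height is proportional to their share. Extrapolate both baselines to the midpoint, avoiding peaks. Heat flow per gram equals specific heat capacity times heating rate, so dividing the calibrated gap in W/g by 0.167 K/s gives ΔCp.

Entirely mobile PET gives 0.405 J/(g·K), hence MAF = ΔCp/0.405. Mass balance leaves RAF = 1 − Xc − MAF.

Claim equivalence only if all three match the pellets within uncertainty. An error of 0.02 J/(g·K) moves MAF five percentage points.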